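A microbiologist naturally assumes that ethanol draws the same share of stain from every bacterial film. But treated films can keep more of it than controls do. The replicates agree beautifully, and the extra staining is still on the glass, unmeasured.

A worm biologist assumes that a gentle spin removes only rubbish. Without detergent, it also removes membranes and their proteins, sometimes more in a mutant, which then looks deficient on every repeat. Notice that in both fields you can reproduce a loss perfectly.

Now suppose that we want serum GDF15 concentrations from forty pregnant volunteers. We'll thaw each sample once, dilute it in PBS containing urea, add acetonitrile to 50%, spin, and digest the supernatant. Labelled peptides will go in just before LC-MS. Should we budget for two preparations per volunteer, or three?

Every preparation leaves a fraction behind, and averaging tells us nothing about what consistently stays there. Our version of the stained glass, or the membrane debris, is the protein pellet. Salt lowers the acetonitrile percentage at which small proteins join it. We don't know why, and the evidence is qualitative, but we risk three closely agreeing underestimates. Those labelled peptides arrive too late to help.

So change the recipe before you budget. Buffer closes the gap between precipitating albumin and precipitating your target, and water keeps it open. Use one volume of serum, one of water and three of acetonitrile. That's 60%, which clears more albumin than 50%. Skip the urea, because acetonitrile does the partial unfolding. Then spike intact GDF15 before and after precipitation to measure recovery, and choose your replicate number from the scatter of this revised method.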